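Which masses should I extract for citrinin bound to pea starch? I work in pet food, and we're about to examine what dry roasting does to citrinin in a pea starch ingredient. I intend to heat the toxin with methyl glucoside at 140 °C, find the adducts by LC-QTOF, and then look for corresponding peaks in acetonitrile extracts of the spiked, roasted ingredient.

Extract m/z 369.1544 and 531.2072 in positive mode, but change your samples first. Your scouting reaction will consume citrinin and offer at best faint traces of recognizable adducts, and acetonitrile won't extract intact starch. Conjugates can be detected when starch is heated with citrinin and then digested, so test your ingredient that way, with soluble starch alongside.

Use 100 mg starch, 100 µL water and 200 µL of 1 mg/mL citrinin in acetonitrile. Dry overnight and roast uncapped for 60 minutes at 140 °C. Digest in 2 mL water with 100 µL heat-stable α-amylase (95 °C, 30 minutes). Mix cooled supernatant with four volumes of acetonitrile, spin, and dilute with water to 40% acetonitrile.

Those two masses are the glucose and disaccharide conjugates after both dehydration and CO₂ loss. Accept matches within 5 ppm that come off a reversed-phase column before citrinin, top twice the starch blank, and don't occur in citrinin roasted alone.

Also spike roasted blank starch equally just before digesting it. If that gives comparable peaks, try rinsing out free citrinin before digestion. If it gives much smaller ones, report conjugation during roasting.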